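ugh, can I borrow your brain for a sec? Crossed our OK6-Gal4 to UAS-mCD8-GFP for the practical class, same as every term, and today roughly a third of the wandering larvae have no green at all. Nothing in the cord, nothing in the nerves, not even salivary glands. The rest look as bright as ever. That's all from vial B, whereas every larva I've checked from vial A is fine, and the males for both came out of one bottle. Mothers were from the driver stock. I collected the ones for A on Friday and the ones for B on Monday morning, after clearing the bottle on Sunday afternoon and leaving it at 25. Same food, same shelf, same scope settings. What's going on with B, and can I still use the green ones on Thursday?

Almost certainly some of the mothers in B weren't virgins. At 25°C, females can start mating about eight hours after eclosion, and Sunday afternoon to Monday morning is roughly twice that. Any that mated with their brothers will have produced larvae with OK6-Gal4 but no UAS-GFP, hence no green even in the salivary glands. Vial A being fine with males from the same bottle argues against a problem with the reporter stock.

And yes, use the green ones. They must have both the driver and the reporter, so they are the genotype you intended. The catch is timing, because today's wanderers will have pupariated within about a day at 25°C.

For Thursday, I would do this:

1. Check that both vials have younger larvae coming along in the food. Wandering starts about five days after egg laying at 25°C, and a new cross won't produce third instars in time.
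2. If they are running ahead, move a vial to 18°C, which roughly halves the pace of development. GFP may be a little dimmer, but should still be easy to see.
3. On the morning, use A first and top up from B, sorting under the fluorescence scope onto a damp agar plate. Allow about half as many again from B to cover the dark ones.
4. If wanderers are scarce, float large feeding third instars out of the food with 20% sucrose and rinse them.

Keep a few dark larvae too, since they make a handy negative control for showing students gut autofluorescence. Just don't breed on from B.

Next term, collect within eight hours of clearing at 25°C, or put the bottle at 18°C overnight and collect within about 16 hours. Make sure no adults are left stuck in the food when you clear it. Holding the females alone for three or four days is good insurance, since larvae in that vial mean someone has mated, whereas eggs alone are normal.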